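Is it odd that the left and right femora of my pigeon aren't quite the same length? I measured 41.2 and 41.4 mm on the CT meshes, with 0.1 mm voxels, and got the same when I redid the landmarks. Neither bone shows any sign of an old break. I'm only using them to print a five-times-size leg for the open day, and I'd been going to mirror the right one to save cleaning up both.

No, that's quite normal. The 0.2 mm difference is about 0.5% of the length, and left and right bones commonly differ by that much. It's also only two voxels, so some of it could come from segmentation. At five times size it becomes just 1 mm on a 206 mm bone, so go ahead and mirror.

1. Clean up the right femur and make it watertight.
2. Mirror a copy, checking that the surface normals still point outwards.
3. Scale every bone to 500% and confirm that the femur reads about 206 mm in the slicer, since STL files don't store units.
4. Label the files by side, and print with three or four walls and about 15% infill so that the leg survives handling.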